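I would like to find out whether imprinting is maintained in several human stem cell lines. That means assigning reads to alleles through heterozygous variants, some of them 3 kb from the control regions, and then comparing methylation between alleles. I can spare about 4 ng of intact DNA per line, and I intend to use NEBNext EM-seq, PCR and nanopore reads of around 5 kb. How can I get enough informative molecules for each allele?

Your allele comparison depends on long molecules that span both a variant and a control region, so begin with library preparation. The kit's denaturation, 20% formamide at 85 °C, gives less library from scarce, long DNA than about 67% at 80 °C. Extra PCR cycles would only copy the templates you already have.

Elute the oxidized, bead-purified DNA in 6.6 µL of elution buffer and add 13.4 µL of formamide. Give it 10 minutes at 80 °C and chill it at once. Without another cleanup, make it up to 100 µL with the APOBEC reagents. The enzyme works in the remaining 13% or so of formamide. Then deaminate, purify and amplify for long products.

You can count on higher yield. Such libraries also carry fewer duplicates, though denaturation may deserve only part of the credit.

After sequencing, remove duplicates and assign alleles using variants that cytosine conversion cannot mimic. Compare methylation between the two sets of reads, and report the number of unique molecules supporting each allele.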